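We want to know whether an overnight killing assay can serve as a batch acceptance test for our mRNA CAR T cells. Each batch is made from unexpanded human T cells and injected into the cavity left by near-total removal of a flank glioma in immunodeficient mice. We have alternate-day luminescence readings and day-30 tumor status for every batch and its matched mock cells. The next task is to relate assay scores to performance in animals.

Correlating scores with cures could wrongly discredit a good assay. Suppose T cells alone clear a fraction b of tumors, and the CAR clears a fraction c of the remainder. Remission is b + (1−b)c, so the CAR adds at most 1−b. Here b can be roughly 0.8–1, making strong and weak batches look alike.

Instead, correlate scores with the CAR-minus-mock difference in log signal change over days 2–8, before background regression is expected. Confirm that timing in your mock curves, because it is unverified for unexpanded cells. Consider expanding future batches for about five days to lower b.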